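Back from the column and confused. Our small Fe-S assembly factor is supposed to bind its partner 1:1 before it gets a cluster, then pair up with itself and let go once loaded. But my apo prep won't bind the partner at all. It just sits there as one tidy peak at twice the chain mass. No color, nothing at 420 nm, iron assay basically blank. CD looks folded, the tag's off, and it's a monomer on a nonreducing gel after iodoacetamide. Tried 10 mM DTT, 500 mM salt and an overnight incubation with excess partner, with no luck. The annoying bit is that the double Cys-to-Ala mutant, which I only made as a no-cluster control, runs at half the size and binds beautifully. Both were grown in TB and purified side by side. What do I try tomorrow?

I'd bet on zinc, picked up from the TB, bridging two chains through the cluster cysteines and mimicking the loaded dimer. It would be colorless, could survive DTT, and couldn't bridge your mutant.

Tomorrow, incubate an aliquot with 10 mM EDTA and 2 mM TCEP at pH 8 for two hours at room temperature, alongside a no-EDTA control. Desalt into Chelex-treated buffer and rerun the column at matched concentrations, with and without partner. A monomer that binds is your fix, and adding back half to one zinc per chain should restore the dimer. Use that monomer for cluster loading too, which should give a colored dimer.

Brief EDTA may leave the bridge intact, so also start an aliquot overnight at room temperature in 100 mM dipicolinic acid and 25 mM MOPS, pH 7.0, and test it the same way.

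If nothing changes, measure zinc by ICP-MS, or with PAR on denatured protein treated with MMTS. If it's still there, chelate overnight with EDTA or 1 mM TPEN, then fall back on unfolding and refolding with EDTA and reductant.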